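Can cells look right and still let you down? Stem cells steered toward the pancreas may switch on both accepted progenitor markers, then produce hardly any insulin-making cells. Their patterning is possibly off in a way that those markers miss, so the count exaggerates the usable supply.

Or take Hydra, whose cells drink by closing cups around fluid. Gadolinium gives you many more cups, but no detectable gain in dye-filled vesicles. The cups may stall, or the dye may be hidden. Both examples use an intermediate as a promise of completion.

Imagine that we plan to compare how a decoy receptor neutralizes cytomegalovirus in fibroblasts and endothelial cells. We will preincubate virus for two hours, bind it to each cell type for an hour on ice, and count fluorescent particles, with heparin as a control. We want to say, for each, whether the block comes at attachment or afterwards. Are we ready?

We have chosen an intermediate too, and it can look healthy while the next step fails. Cold-bound particles are our marked progenitors, and firm attachment is the product we haven't measured. The cold count probably reflects mainly tethering, which is all that heparin validates. We risk declaring a late block in both cell types when attachment is impaired.

Remember that an inhibitor can change nothing on ice and still halve particles per cell at 37°C. That comes from a single decoy, and the balance of effects can differ between cell types, so give each its own warm arm. Expose for 20 minutes at 37°C, replace with medium containing the same treatment, and fix 100 minutes later. Compare total particles with controls to assess attachment. Then, with capsid and envelope labeled separately, compare the fractions of capsids free of envelope before assigning anything to penetration.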